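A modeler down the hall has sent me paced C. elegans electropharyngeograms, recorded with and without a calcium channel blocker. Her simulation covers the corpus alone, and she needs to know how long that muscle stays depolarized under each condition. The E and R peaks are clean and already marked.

These traces arise as pharyngeal muscle depolarizes, giving E, and then repolarizes, giving R for the corpus and a later r for the terminal bulb. Stopping at R can hide a longer whole pump, as with nemadipine-A in paced wild type. Experience varies across labs, so for a whole-pump question I'd check r or film the grinder. Her model contains only the corpus, however, and R is exactly her endpoint. I'll calculate t(R) − t(E), summarize by animal and condition, and label the values as corpus timing.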